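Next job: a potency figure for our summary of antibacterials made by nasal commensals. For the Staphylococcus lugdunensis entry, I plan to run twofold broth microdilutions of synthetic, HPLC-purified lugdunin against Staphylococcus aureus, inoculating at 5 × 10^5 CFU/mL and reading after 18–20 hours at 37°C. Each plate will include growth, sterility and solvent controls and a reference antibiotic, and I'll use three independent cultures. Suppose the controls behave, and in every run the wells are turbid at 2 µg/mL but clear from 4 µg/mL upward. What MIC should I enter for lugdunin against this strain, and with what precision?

Since your entry concerns a bacterial product, it is fair to ask whether synthetic lugdunin represents it. Lugdunin is a small cyclic peptide of defined structure that synthesis can reproduce. Its thiazolidine ring interconverts between two epimeric forms in both natural and synthetic material, so that mixture is not a synthetic artefact. To move the MIC by a whole dilution, about half the weighed powder would have to be inactive, or a minor impurity would have to be far more potent than lugdunin itself. Neither is likely after HPLC purification, assuming the usual identity check. A few percent of water or residual salt would be lost within a twofold step.

Lugdunin is also hydrophobic, so precipitation or adsorption to plastic could lower the dissolved concentration. Again, losses would need to approach half to matter. Clear wells at every concentration from 4 µg/mL upward give no sign of troublesome precipitation, and your endpoint lies in the low µg/mL range expected for this compound against S. aureus. Some adsorption cannot be excluded, but an MIC is conventionally the nominal concentration under stated conditions, so recording the plate type and solvent is enough.

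Enter an MIC of 4 µg/mL, which is about 5 µM, for synthetic lugdunin against this named strain, noting that all three independent cultures agreed. Give the medium, inoculum and 18–20 hour incubation at 37°C alongside it. The precision is that of a twofold series: in your runs, the inhibitory threshold lay above 2 and at or below 4 µg/mL, and ordinary reproducibility between laboratories is about one dilution either way, or 2 to 8 µg/mL. Do not interpolate to 3 or write 4.0 ± 0, because identical readings do not make the dilution steps any finer.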